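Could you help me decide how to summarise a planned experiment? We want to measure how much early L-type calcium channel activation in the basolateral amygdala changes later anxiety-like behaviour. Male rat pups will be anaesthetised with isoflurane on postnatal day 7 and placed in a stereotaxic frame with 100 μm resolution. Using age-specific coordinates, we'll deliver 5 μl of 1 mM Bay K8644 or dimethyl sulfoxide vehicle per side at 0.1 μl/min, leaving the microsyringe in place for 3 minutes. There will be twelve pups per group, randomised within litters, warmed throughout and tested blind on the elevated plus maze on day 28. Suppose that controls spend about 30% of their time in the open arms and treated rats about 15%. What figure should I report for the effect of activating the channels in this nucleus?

The subtraction gives me 15 percentage points, but I need to check what tissue receives the drug. Five microlitres is 5 mm³, whereas I would put the basolateral amygdala of a seven-day-old rat at roughly 0.5 to 1 mm³. The injection alone would form a sphere about 2 mm across. Distributed through extracellular space, roughly a quarter of tissue volume, it could occupy 20 mm³, some twenty to forty times the target.

Could dilution confine the effect? Bay K8644 acts at tens to hundreds of nanomolar, so even a thousandfold dilution of 1 mM remains active. Tissue binding and slow infusion won't plausibly contain that excess, and 100 μm positioning cannot help. I would expect exposure of the central and medial amygdala, piriform cortex and nearby striatum, possibly with leakage into the ventricle.

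I also worry about injury from that much dimethyl sulfoxide, alongside 50 minutes of infusion per side under isoflurane at a vulnerable age. Controls share these insults, but the drug's effect would be measured in a potentially damaged brain.

I would therefore report no figure for this nucleus. The supposed result is a 15 percentage point fall in open-arm time, with its confidence interval, after widespread Bay K8644 exposure centred on the amygdala. To attribute an effect to the basolateral nucleus, I would inject roughly 50 to 100 nl per side with minimal solvent, check placement and approximate spread with a tracer, and include injections into neighbouring regions as controls.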